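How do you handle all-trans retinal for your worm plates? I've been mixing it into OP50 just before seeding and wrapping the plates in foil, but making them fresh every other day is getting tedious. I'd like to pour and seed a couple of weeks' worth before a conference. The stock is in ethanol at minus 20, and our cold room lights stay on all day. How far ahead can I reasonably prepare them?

I'd plan on about a week for seeded retinal plates kept dark at 4 °C, so you can already stop making them every other day. Two weeks may well work, particularly with a strongly expressed opsin and saturating light, but I wouldn't rely on it for quantitative experiments without checking. Retinal oxidises as well as isomerising in light, and a weakened plate looks just like a good one.

For the conference, pour all the plain NGM plates now, since they keep for several weeks sealed in the cold. Seed the first week's with retinal as usual. A typical mix is 1 to 5 µl of 100 mM stock per ml of OP50, but keep your current concentration if it works. Let them dry overnight in the dark at room temperature, then wrap them in foil, bag them and put them in an opaque box. The cold room lights won't matter inside that. Wrap them in daily packs so that you don't expose the whole batch each time.

For the second week, store ordinary OP50 plates and add retinal the day before use. Dilute the stock in M9 to your usual concentration, spread about 100 µl over the lawn and let it dry in the dark. That is an easy job for a colleague or for your first day back. For most experiments, worms only need retinal overnight from L4, so strains can sit on ordinary plates while you're away. Keep the ethanol stock at minus 20 in small, tightly capped, dark aliquots.

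If you'd rather seed everything at once, compare an old plate with a fresh one before using the batch, with ten or so worms on each. Use a light intensity that gives a submaximal response, because full power can hide a partial loss. If they match, you can adopt two weeks as your routine. If the old plate is weaker, top up the remaining lawns with fresh retinal.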